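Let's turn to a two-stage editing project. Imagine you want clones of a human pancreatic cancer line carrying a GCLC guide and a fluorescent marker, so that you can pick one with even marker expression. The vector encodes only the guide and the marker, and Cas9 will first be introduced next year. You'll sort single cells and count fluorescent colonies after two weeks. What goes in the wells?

Normally you'd use plain growth medium, and its flaw appears once GCLC is gone. Most unsupplemented pancreatic cancer knockouts die within four days, partly through caspases, and vitamin E doesn't save them. They get fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, and a check for vitamin E rescue, since results differ between labs. But your cells have no Cas9. A guide alone cuts nothing, so GCLC is intact and glutathione synthesis continues. Sort into your ordinary medium and count the colonies at two weeks.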